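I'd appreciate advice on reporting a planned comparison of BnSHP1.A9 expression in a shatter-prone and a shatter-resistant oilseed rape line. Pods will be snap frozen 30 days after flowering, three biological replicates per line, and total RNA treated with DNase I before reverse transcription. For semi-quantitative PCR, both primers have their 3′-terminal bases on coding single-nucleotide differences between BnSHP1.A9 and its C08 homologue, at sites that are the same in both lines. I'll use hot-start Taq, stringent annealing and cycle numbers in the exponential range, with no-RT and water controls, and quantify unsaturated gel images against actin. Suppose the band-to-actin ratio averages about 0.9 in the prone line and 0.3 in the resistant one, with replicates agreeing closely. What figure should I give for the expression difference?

The ratio of the normalised signals is 0.9/0.3, or 3. Whether this represents BnSHP1.A9 depends chiefly on whether the C08 homologue contributes to the band, since its product would probably be indistinguishable on a gel.

A single 3′ mismatch can allow some extension, but here both primers end on discriminating bases. Taq cannot proofread away those mismatches, and hot start and stringent annealing further limit mispriming. A C08 template must be misprimed at both ends before it amplifies efficiently, so its contribution is likely to be well below 1% at equal transcript abundance. C08 would have to be far more abundant than A9 to shift the ratio appreciably, and nothing given suggests that. Because the sites are the same in both lines, discrimination should also be equal in both.

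The other consideration is whether band intensity tracks input. Exponential-phase cycling and unsaturated images, for actin as well as the target, avoid the main causes of compression, while DNase treatment and no-RT controls cover genomic DNA. Gel densitometry limits the precision, but is adequate for a difference of this size.

The result should be reported as approximately threefold higher BnSHP1.A9 transcript abundance in the shatter-prone line than in the resistant line, in pods at 30 days after flowering. The statement should specify semi-quantitative RT-PCR normalised to actin, and give the means of 0.9 and 0.3 with their spread across the three biological replicates.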